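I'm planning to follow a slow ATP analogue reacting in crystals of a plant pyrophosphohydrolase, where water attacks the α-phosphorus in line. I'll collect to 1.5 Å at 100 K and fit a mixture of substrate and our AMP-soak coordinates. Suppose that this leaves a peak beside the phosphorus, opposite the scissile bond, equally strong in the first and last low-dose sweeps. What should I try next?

Most people would suspect radiation damage, but that should change with dose, and your peak wouldn't.

I'd look instead at what the fit is told beforehand, namely where each component's atoms belong. A model cannot correct a structure imposed on it, so the mistake surfaces in whatever you let it adjust. Psychologists meet this when mapping the places in a picture toward which remembered dots drift. If they preset too few attracting points, the fit merges regions and misplaces them.

You would be presetting the pose of AMP. If the real product puts an oxygen where soaked AMP has none, no occupancy can fill the gap, and you'll be tempted to build a pentacovalent intermediate. In one dUTPase, product formed in the crystal stays in its post-inversion pose without ordered metal or leaving group, whereas added product relaxes. For your enzyme, that is only a suspicion.

To test it, make the product reference from your own analogue co-crystals, left to react to completion without topping up. Assay the drops for the rate constant k, and collect at several ages around 3/k and beyond. Once the β- and γ-phosphates have vanished, build the remaining phosphate from omit density, starting from a ligand-free model. Overlay both references on the partly reacted structure. If only the aged one puts an oxygen in your peak, refine the mixture with that one, keeping both phosphates tetrahedral.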